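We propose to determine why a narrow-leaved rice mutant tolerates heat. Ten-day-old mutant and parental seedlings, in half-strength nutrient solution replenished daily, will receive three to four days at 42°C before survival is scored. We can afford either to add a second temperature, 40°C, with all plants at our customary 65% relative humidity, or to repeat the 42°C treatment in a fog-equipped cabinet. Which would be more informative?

In the first option, temperature and the drying power of the air move together. Two stresses that always rise and fall in step cannot be told apart by their outcome. Nor does a generous water supply remove the drying, since transport to an evaporating surface can lag behind loss.

Dropping to 40°C would ease both stresses on these seedlings. If narrow leaves conserve water, the mutant could win at both temperatures, and that consistency might be mistaken for evidence of sturdier cells.

I recommend the fog cabinet, run near saturation without soaking the foliage. During days of severe heat, young hydroponic rice survives better in such air despite poorer evaporative cooling, probably because its shoots otherwise dehydrate fatally. Include both genotypes at both humidities, with about 50 seedlings per group, three independent experiments and ten days of recovery. Pilot the duration so that the groups neither all die nor all live, and log leaf temperature and water content. Make the change in the genotype gap the primary result: narrowing implicates water retention, and a residual gap suggests a further protective mechanism.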